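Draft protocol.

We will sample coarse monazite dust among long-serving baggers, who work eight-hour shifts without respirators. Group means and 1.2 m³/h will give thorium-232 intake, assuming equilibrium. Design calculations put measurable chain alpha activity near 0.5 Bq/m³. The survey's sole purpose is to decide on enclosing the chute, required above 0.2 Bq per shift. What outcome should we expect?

Comments. Uncredited respiratory protection could exaggerate intake, but nobody wears any.

The draft infers personal uptake from shared environmental readings, which can miss both material and unusually exposed people. Probably partly for those reasons, mineral sands bioassay can indicate intakes three to four times higher.

That could change this decision only if the air estimate fell below the trigger. Your predicted value is 0.8 Bq per shift, already four times over, and a higher true intake leads to the same enclosure. Expect it to be required, and proceed without adding bioassay.

1. Collect the filters and count them, with routine self-absorption correction.
2. Multiply the arithmetic mean concentration by 9.6 m³ and divide by six.
3. On confirming more than 0.2 Bq, order the enclosure.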